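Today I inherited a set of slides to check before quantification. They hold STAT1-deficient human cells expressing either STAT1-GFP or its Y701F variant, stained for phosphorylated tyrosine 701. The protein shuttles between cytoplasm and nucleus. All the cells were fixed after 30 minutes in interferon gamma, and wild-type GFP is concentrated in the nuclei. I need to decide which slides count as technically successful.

I would distrust wild type as a positive if its phosphorylated form were a fleeting minority away from the bright pool, because then I might need to trap it. But these cells were fixed during interferon stimulation, when phosphorylation of this tyrosine is what drives nuclear accumulation. The bright pool contains the epitope, so ordinary controls will do. I will measure nuclear staining at matched settings and pass slides where wild type clearly exceeds Y701F. If GFP-rich wild-type nuclei are blank, I will repeat the stain.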